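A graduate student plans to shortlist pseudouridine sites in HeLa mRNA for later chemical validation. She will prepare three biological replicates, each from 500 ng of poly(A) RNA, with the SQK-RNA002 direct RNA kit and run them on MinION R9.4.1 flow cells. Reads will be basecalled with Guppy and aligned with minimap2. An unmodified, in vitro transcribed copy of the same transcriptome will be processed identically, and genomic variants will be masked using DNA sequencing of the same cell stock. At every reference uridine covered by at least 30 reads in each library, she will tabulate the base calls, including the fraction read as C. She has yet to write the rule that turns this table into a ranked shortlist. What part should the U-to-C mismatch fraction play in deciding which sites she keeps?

Pseudouridine changes the current as RNA passes through an R9.4.1 pore, and Guppy, which has no separate letter for it, often calls it C. With this kit and basecaller, the mismatch fraction is therefore a sensible signal. The question is what else could put a C in the table.

A genomic variant could, but she has masked those using DNA from the same cell stock, which matters in a line as altered as HeLa. Some sequences are also miscalled when entirely unmodified. Her in vitro transcribed copy shares those sequences and their processing, so it measures that background at each position. A site reading 35% C in cells and 30% in the control is unimpressive, whereas 25% against 2% is interesting.

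Sampling is the next concern. At 30 reads, a single read moves the fraction by about three percentage points, and among many thousands of uridines some will look high by chance. Ranking on the observed difference alone would favor these lucky, thinly covered sites. Using the underlying counts and requiring agreement among replicates should remove most of them.

Two limits remain. Several neighboring bases shape the current together, so equally modified sites can give quite different mismatch fractions. A higher score need not mean more pseudouridine, and a low score does not establish its absence. Another modification at or near the uridine could also cause miscalls, and the unmodified control cannot exclude that. Both limits are tolerable for a shortlist, since she needs good candidates and the chemical validation will test their identity.

I am fairly confident that she should make the excess U-to-C fraction over the control her main ranking criterion. She should keep sites where the excess appears in all three replicates and passes a count-based test corrected for the number of positions examined, then rank them by the lower confidence bound on that excess. The ranking should be read as strength of evidence for a candidate, without converting it to percent modification.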